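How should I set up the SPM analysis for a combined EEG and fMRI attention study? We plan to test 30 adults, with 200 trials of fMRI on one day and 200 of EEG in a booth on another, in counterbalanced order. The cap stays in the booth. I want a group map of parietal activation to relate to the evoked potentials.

Practice effects are the obvious concern, but counterbalancing keeps them from consistently favouring either recording.

Your design resembles one with a subtler problem. SPM admits voxels by brightness, and a fixed bar can exclude real cases that look atypical. During simultaneous recording, EEG equipment, probably the cables, can dim cortex below that bar, so an apparently silent area was never analysed.

For that to happen, the equipment has to be in the scanner. Yours stays in the booth and cannot darken any image, so this is an ordinary fMRI analysis. Realign, normalise and smooth, fit each person's model with default masking, and take the contrast images to a one-sample group test. Use your normal quality control, with no added intensity rescaling.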